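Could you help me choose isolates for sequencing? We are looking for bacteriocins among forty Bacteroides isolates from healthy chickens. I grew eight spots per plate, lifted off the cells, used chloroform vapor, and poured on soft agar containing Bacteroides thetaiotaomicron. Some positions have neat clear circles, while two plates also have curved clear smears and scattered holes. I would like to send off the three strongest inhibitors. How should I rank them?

Most people would measure the circles and throw out the messy plates. That could lose real producers. Freely diffusing inhibitors make ordinary halos, but a peptide that stays on the agar surface can be dragged by the pour, leaving smears and holes far from its origin. Those can resemble torn agar or phage plaques, and they can make an inactive neighbor look positive. Here is what I would do.

1. Reread your plates from edge to edge. Keep separate records of clearing over each growth site, smears joined to it, and freestanding holes. Set no requirement for roundness or width.
2. Follow the smears back to possible origins. Call any other isolate in their path unresolved, and do not award a hole to its nearest neighbor.
3. Regrow every candidate on a plate of its own, including all sixteen isolates from the two ambiguous plates. This matters most, because nobody has established how far apart is far enough. Process uninoculated plates in parallel.
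4. Circle the growth before lifting it off. Use a steady pouring technique with minimal swirling, and mark where the agar lands and which way it runs.
5. Pour replicates from another side. The idea that flow moves these peptides rests on sparse observations, so check whether your smears change course. If uninoculated plates develop similar holes, suspect your soft agar layer.
6. Accept isolates that inhibit repeatedly when alone, even if the pattern differs each time. Keep any that also inhibit their own lawn, as these producers sometimes do.
7. Choose among the confirmed isolates without ranking them by cleared area. Once you have peptide preparations, compare serial dilutions in broth or as roughly 5 µl drops on hardened overlays. Run the solvent too, because even weak acid can suppress growth.

After sequencing, delete and complement candidate genes if you can, looking for reduced and then restored inhibition. A smear by itself does not prove you have a peptide.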